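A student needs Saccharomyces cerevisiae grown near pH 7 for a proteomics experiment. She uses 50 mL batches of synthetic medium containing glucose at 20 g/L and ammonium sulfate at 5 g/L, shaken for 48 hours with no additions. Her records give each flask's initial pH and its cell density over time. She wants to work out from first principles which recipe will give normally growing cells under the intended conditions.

These cultures gain biomass by assimilating ammonium, releasing roughly one proton per nitrogen atom, so pH falls as density rises. Urea avoids that release, but alone it raises pH and can markedly slow growth.

Drift roughly equals net acid production divided by buffer capacity. Raising capacity is costly, because about 35 mM citrate-phosphate prolongs lag at neutrality. Therefore, shrink the numerator by using 2.5 g/L each of ammonium sulfate and urea. Then 16.5 mM disodium hydrogen phosphate with 1.8 mM citric acid suffices.

Filter-sterilize, expect up to half a unit of decline, and verify pH and growth, since few strains have been tested.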